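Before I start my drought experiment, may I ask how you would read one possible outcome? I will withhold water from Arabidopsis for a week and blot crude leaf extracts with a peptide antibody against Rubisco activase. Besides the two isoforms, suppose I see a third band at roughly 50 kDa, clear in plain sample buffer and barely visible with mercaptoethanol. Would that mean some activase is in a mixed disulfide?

Most likely it would be background. Leaving out reductant strengthens a signal where the Rubisco large subunit runs, probably from nonspecific antibody binding, so fading with mercaptoethanol does not establish a mixed disulfide. Check the band against a total-protein stain, and set it aside for now if it lies on the large subunit. To take it further, get an activase knockout and run it unreduced, matching the large subunit loading. Call the band disulfide-linked activase only if it is gone from that lane and separate evidence shows activase in it.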